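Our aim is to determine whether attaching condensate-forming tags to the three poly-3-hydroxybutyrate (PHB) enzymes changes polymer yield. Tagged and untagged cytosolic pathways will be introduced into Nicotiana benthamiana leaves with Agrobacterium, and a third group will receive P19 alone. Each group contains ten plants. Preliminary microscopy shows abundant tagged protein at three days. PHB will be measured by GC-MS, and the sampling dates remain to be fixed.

The primary endpoint will be PHB per gram on day 13. All marked sites, controls included, will receive a repeat infiltration from fresh cultures on day 5. We will not sample when protein is most abundant, because polymer lags well behind expression and both pathways could read zero, hiding any real difference. Leaf damage will be recorded but will not prompt early collection. Groups will be compared once the untagged reference exceeds the P19 controls and the quantification limit. The separate contributions of re-infiltration and waiting are untested, so we will retain both.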